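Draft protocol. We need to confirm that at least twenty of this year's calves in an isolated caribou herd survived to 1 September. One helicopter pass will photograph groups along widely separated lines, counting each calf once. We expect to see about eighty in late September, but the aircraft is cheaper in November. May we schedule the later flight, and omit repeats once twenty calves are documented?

Comments. Moving the date can change which individuals are observable, and so create a false trend. In ancient dental plaque, likewise, a shifting mix of two related bacteria can resemble evolution within one. Caribou calf:cow ratios can rise through autumn even as calves die, possibly because mothers join visible groups late, so comparisons between years must allow for timing.

That may well happen on this flight, but you are asking only for a minimum number. Every calf photographed in November was alive on 1 September, and better visibility cannot reveal more calves than exist. No date adjustment is needed.

1. Book the November flight.
2. Count distinct calves as planned.
3. If there are at least twenty, report the target as met and omit further flights.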